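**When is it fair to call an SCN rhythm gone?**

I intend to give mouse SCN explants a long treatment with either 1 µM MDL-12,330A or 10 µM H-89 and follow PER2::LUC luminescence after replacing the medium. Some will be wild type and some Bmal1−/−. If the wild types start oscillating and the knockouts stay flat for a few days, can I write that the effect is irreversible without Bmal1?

**Best answer:** These traces follow PER2 production as tissue comes out of inhibition, and the genotypes come out differently. Wild types resume immediately after one washout, whereas Bmal1−/− explants usually resume only after two. The evidence is observational, without measured rates, but your flat traces would not establish irreversibility. Lift each arrhythmic knockout's membrane into a new dish of drug-free medium a second time. Timing isn't established, so try three to seven days after the first wash. Then record another week, looking for repeated peaks even at irregular intervals, before you write your conclusion.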